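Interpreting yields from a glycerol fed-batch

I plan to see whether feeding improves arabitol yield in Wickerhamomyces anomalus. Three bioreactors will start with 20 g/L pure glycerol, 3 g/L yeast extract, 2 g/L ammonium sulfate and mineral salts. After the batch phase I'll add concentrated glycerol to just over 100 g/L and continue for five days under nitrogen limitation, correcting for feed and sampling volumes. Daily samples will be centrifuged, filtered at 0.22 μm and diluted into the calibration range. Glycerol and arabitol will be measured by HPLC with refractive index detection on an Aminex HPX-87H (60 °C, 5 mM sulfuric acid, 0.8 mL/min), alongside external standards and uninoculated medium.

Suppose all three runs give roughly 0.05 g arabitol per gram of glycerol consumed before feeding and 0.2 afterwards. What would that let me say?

The earlier yield rests on only about 1 g/L arabitol, whereas the later one would represent roughly 10 to 20 g/L if half to all of the feed were consumed. Small handling errors therefore matter mainly before feeding.

Centrifugation and filtration remove cells, and with them any arabitol retained as a compatible solute. As a rough allowance, 10 g/L dry biomass containing 5% arabitol would hide 0.5 g/L, raising the batch yield to 0.075 g/g. Closing the gap would require about 30% of dry weight, which is implausible, and later release of a modest pool could supply little of the post-feed product. Some filter membranes also shed glycerol used as a wetting agent, but the likely amounts are negligible against tens of grams per litre consumed, especially with filtration preceding dilution.

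The column separates glycerol from arabitol well, although other polyols elute near arabitol and refractive index cannot identify them. Medium blanks cover yeast extract components but not metabolites. Still, another product would have to make up about three quarters of the later peak to erase the difference. That is unlikely in a known arabitol producer when the peak matches the standard in position and shape.

The feed itself does more than supply carbon. Glycerol at 100 g/L is about 1.1 M, an osmotic load that can favour polyol formation, and it arrives as nitrogen limitation diverts carbon from growth. Either effect could account for much of the increase, which limits its attribution without undermining the measurement.

The result would support saying that extracellular arabitol yield per glycerol consumed was reproducibly about four times higher in the fed, nitrogen-limited phase than in the batch phase. Both phase yields should be reported alongside the overall yield. Crediting feeding itself would require a comparison batch given the same total glycerol and nitrogen from the start.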